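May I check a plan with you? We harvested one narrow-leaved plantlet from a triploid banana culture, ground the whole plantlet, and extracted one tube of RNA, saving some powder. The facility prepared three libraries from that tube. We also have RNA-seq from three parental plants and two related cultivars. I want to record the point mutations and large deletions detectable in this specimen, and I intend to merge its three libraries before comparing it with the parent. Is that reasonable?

All three libraries came from one tube of RNA, so they sample the same mixture of cells. Merging or requiring agreement can conceal deletions when replicates are separate plantlets or organs carrying different cell lineages. Your libraries differ only through preparation and read sampling, and your question concerns this one specimen. Go ahead and merge them.

1. Check library labels, mapping quality and duplication as usual. Mark duplicates within each library, then sum the allele counts and treat the result as one biological sample.

2. Choose sites that are heterozygous in each of the three parental plants, beginning with a depth over 10 and more than five reads supporting each allele.

3. Plot the merged allele fractions by chromosome position wherever coverage is adequate. Look for losses extending over neighboring genes, in short runs as well as wide windows. Compare the parents with one another to see how much variation is ordinary.

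4. Inspect the sites that stay heterozygous in each candidate region, including any removed for lying in SNP clusters. Loss of one copy makes them fewer and shifts them from 1/3 or 2/3 toward 1/2. An allele confined to that copy falls to approximately (1−f)/(3−f), where f is the proportion of cells affected. Merging leaves that proportion unchanged and gives you more reads to estimate it.

5. Call point mutations from the merged reads, excluding alleles seen in the parent or related cultivars. Asking for support in every adequately covered library is a sensible guard against preparation errors.

6. Extract DNA from the saved powder. Sequence the point candidates and a couple of sites per region alongside parental DNA, since unequal allele expression can imitate loss. Confirm copy number with digital PCR or DNA depth.

Report the findings as those of this plantlet, with approximate boundaries. Unexpressed and homozygous regions will escape the deletion screen, and the results will not establish why its leaves were narrow.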